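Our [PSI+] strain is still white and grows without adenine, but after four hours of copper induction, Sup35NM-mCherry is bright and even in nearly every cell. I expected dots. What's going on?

My best bet is the mCherry fusion, since Sup35NM-mCherry often looks diffuse in [PSI+] cells. White, Ade+ cells very likely still have [PSI+], and four hours of copper is normally plenty.

1. The fusion is probably being cleaved, releasing fluorescent fragments that can't join aggregates and drown out the dots. Switch to Sup35NM-GFP, or Sup35NM-TagRFP-T if you need red. Deleting PEP4 or PRB1 or adding MG132 is unlikely to help. Methionine 10 of mCherry can also act as an alternative start, but changing it to leucine or glutamine only addresses that source of free tag.
2. The fusion may be intact but join aggregates poorly. Sequence the insert, especially the repeats in N, and copy the linker and C-terminal tag position from a working construct.
3. Excess signal may hide small aggregates. Try 25 to 50 µM copper for one to two hours, and take unsaturated z-stacks.
4. Less likely, the strain has lost the prion and is Ade+ through a suppressor or reversion. True [PSI+] cells give red colonies on YPD after about three passages on 3 to 5 mM guanidine hydrochloride.

The quickest check is to induce Sup35NM-GFP in the same strain, alongside a [psi-] control. Green dots in your strain point to the mCherry construct. To check for cleavage, run unboiled, non-denatured lysates on SDS-PAGE and scan the whole gel for fluorescence. Expect stronger fragment bands and less aggregate in the wells than with GFP. An anti-mCherry western on boiled total lysate can show free tag near 27 kDa, but not whether it fluoresces. Boiling itself partly splits mCherry, so expect some extra fragments. If you need results soon, carry on with GFP.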